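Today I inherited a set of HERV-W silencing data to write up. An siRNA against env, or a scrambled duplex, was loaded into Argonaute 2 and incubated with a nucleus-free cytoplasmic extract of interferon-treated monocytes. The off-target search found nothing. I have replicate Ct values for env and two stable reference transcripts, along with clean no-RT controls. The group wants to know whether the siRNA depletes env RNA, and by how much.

A rushed report could credit one retroviral family with an effect shared by several. That risk arises in living cells, where silencing one family may weaken interferon or NF-κB signaling and turn down other families' promoters. There I would measure other expressed families, however distant.

These reactions have no nuclei, though, so there is no retroviral transcription for feedback to change. The ordinary analysis will do. I'll normalize env to the references, subtract the scrambled control's ΔCt, and report 2^(−ΔΔCt) with its confidence interval as the fraction of env RNA left.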